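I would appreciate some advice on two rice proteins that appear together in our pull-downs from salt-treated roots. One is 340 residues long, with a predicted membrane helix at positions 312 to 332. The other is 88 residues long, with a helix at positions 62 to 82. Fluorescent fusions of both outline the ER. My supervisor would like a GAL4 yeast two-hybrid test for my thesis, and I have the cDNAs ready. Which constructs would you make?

The usual approach is to cut off the helices so that the fusions can enter the nucleus. Its flaw is that the discarded region may form the interface or align the partners, leaving you with a false negative. Tail-anchored proteins can produce selective reporter activation without being trimmed.

Make residues 1–340 and 1–88 your primary constructs, with native stops and N-terminal GAL4 fusions, each as bait and prey. Alongside them, make residues 1–311 and 1–61 in both vectors. Test long with long, each long with the other's short form, and short with short, in both orientations. Use histidine selection and the tougher adenine selection.

Run empty vectors and an unrelated tail-anchored ER protein too. If that protein supports growth, suspect nonspecific association. If only your long pair grows and the short forms are expressed, the signal needs the anchor region, though the helices need not touch.

Few protein families have been examined this way, so follow growth with co-localization and reciprocal co-immunoprecipitation in rice protoplasts, and follow a blank result with split-ubiquitin.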